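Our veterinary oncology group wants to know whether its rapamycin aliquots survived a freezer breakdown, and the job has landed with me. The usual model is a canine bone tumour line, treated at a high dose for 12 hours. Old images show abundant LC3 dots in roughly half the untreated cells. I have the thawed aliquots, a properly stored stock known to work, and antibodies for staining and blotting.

It is tempting to keep whichever aliquots raise LC3, but that busy baseline makes me pause. The amount of LC3-II is approximately its formation rate divided by its clearance rate constant. With high basal flux, mTOR inhibition can boost clearance more than formation, so intact drug could empty the cells of dots. Evidence for this is slim and I cannot assume it carries over to dog cells or rapamycin.

1. Above all, I need the good stock to establish the direction at our dose and time. I will keep the medium and subconfluent density constant.
2. Each stock gets four conditions: vehicle, drug, 40 µM chloroquine and drug plus chloroquine. I will monitor viability, as the combination can kill by 18 hours.
3. After methanol fixation, I will score at least 200 cells per condition and report the percentage with more than 20 puncta.
4. I will blot for LC3-II/actin and phospho-S6/total S6, judging phosphorylation without chloroquine because it can partly restore the signal.
5. My limits will come from treated-to-vehicle ratios in at least three independent runs of the good stock. There is no universal size of decrease to borrow.

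If that stock lowers LC3, an aliquot passes when both LC3 readouts fall below vehicle and within the reference range, chloroquine prevents the fall, and phospho-S6 is lost. Unchanged or higher LC3 then means quarantine and retesting. If the good stock raises LC3, I will set limits around that rise. A failed reference, or no accumulation with chloroquine alone, invalidates the run.

A fall by itself might mean reduced formation or cell loss. To test for increased formation, I will compare LC3-II in the combination with chloroquine alone, using the blot because the punctate percentage saturates.

Finally, passing at a saturating dose only shows that activity remains. To detect partial loss of potency, I need a dilution series read by phospho-S6.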